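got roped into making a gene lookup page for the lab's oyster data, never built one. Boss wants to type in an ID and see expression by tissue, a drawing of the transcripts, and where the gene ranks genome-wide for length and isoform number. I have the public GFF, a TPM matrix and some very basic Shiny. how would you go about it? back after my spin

I'd stay with Shiny and write two files: a preparation script that you run once, and a small app that loads its results. That keeps lookups fast.

In the preparation script, read the GFF with rtracklayer::import(). Make an exon table with gene ID, transcript ID, coordinates and strand, following the Parent field from exon to transcript to gene. Then make a gene table with genomic span, transcript count and ranks. Reshape the TPM matrix with pivot_longer() and add tissue labels, summing by gene within each sample if the rows are transcripts. Save the three tables as a list with saveRDS().

Check early that the IDs agree, using setdiff(), because this is the likeliest snag. Prefixes such as "gene-" and version suffixes are easy to strip, but if the matrix came from another annotation, you need that GFF.

For the app, use selectizeInput() and fill it through updateSelectizeInput(server = TRUE), so that 30,000 or so IDs don't stall the browser. Have one reactive filter the tables, guarded by req(input$gene). Plot log2(TPM + 1) by tissue with a point per replicate. Draw one transcript per row in ggplot2, using geom_segment() for its span and geom_rect() for exons, and label the strand. Show each ranking as a histogram with your gene marked, using a log axis for length.

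Label the isoform figure "annotated transcripts" and show the annotation release. Oyster models are largely automated, so a gene listed with one transcript may really have several. Many genes will tie, so wording like "3 annotated transcripts; 12% of genes have more" works better than a bare rank. Tabulate the counts first: if every gene has one, use the RefSeq annotation for that panel, with IDs mapped across, or omit it. If they stop abruptly at a low or round number, especially with genes piled up there, the pipeline may have capped them. In that case, end the histogram there and show those genes as tied at "that many or more".

Get the expression plot working first, add the rest, and check three genes against a genome browser. Allow a day or two. You can share it through shinyapps.io, or an internal Shiny Server if the data must stay private.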